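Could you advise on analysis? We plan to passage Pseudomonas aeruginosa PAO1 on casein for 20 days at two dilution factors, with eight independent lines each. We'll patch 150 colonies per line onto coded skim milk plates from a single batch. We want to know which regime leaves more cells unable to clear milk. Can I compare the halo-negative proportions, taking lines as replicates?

Scoring bias is what reviewers usually raise, and your coded plates answer it. I did pause over using an early stage of digestion as the readout, because an early stage can look normal when the overall function is lost. On casein, rpoS mutants make ordinary halos while exploiting their neighbours' aminopeptidase. Anyone counting cooperators has to find them separately, by their failure to grow with N-acetyl-L-glutamate as the nitrogen source.

They may well arise in your lines too. But your question is how many cells cannot clear milk, and an rpoS mutant that clears it belongs among the positives however it gets its food. Identifying every one would move no colony between your columns.

Go ahead with milk alone, reading halos after 18 hours at 37°C. Compare the regimes by binomial regression allowing for extra variation between lines, and report the difference in halo-negative frequency with its confidence interval.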